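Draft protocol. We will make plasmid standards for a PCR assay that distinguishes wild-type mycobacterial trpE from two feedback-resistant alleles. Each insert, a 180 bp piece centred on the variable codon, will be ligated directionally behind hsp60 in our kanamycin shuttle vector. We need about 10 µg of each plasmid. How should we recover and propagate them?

Comments. These plasmids put sequence from a deregulated enzyme behind a promoter that works in the ordinary cloning host. That pairing can eliminate correct clones, probably because uncontrolled catalysis upsets the cell's metabolism. Full-length feedback-resistant trpE under hsp60 can fail in DH5α for this suspected reason, and such ligations are best sent directly into mycobacteria.

However, the effect requires a working enzyme. These inserts cover only 60 codons of a protein roughly 500 residues long, so none can produce anthranilate synthase. Ordinary E. coli cloning is appropriate.

1. Transform DH5α with all three ligations and select on LB with kanamycin.
2. Miniprep a few colonies from each and sequence the inserts.
3. Grow one confirmed clone per allele, then purify and quantify its plasmid.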